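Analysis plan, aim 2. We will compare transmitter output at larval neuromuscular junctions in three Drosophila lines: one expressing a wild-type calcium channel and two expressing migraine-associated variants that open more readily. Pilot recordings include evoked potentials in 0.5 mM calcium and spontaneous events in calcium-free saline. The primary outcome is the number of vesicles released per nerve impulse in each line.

Mini amplitude will not serve as our divisor. Even without external calcium, hyperexcitable terminals can produce inflated minis, probably multivesicular, causing substantial undercounting. Instead, we will lower calcium separately for each line, without tetrodotoxin, until about 80% of suprathreshold stimuli fail. From about 100 successes, we will take the first amplitude peak above failures as quantal size, q. Vesicles per impulse will be V/[q(1 − V/D)], where V is the mean working-calcium response and D is reversal minus resting potential. Because the evidence is limited, we will verify that each peak stays put at still lower calcium.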